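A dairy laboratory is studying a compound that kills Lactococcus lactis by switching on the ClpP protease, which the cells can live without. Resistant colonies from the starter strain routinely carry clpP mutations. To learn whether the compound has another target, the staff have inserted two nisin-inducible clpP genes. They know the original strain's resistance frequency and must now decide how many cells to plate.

The customary calculation cubes the single-gene frequency, which wrongly assumes that all three genes must fail. ClpP is an oligomer, and a commonplace assembly-defective subunit can tie up its normal partners in dead complexes. Resistance may therefore be just as frequent as before.

Calculate expected colonies as cells plated times the parent's frequency. At 10⁻⁶, spread 10⁷ to 10⁸ cells per plate for 10 to 100 colonies, using independent cultures and a parental control.

Next, measure dosage as protein made during exposure. Compare ClpP in both strains under four conditions: untreated, nisin, compound, and both together. If the compound induces the native gene far above the inserts, native mutations should confer strong resistance and insert mutations weaker resistance. A modestly resistant colony is thus no proof of another target.

Sequence all three genes and promoters individually from each resistance class before ordering genomes. Support for this pattern is limited and comes from another species, so treat the first plates as a pilot. An unchanged frequency calls for redesign.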